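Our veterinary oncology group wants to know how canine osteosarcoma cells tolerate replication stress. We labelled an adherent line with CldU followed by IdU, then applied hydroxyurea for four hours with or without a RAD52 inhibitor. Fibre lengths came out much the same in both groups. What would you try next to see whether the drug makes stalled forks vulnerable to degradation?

Most people would lengthen the stall, but that invites breaks and overlooks a blind spot: a fork that loses one nascent strand still stains through the other. Instead, permeabilise the cells and digest the surviving single strand with S1 nuclease (20 U/mL, 30 minutes, 37°C) before spreading. Run drug and vehicle with and without S1, each with and without 50 µM mirin. Drug-induced IdU shortening that needs S1 and is rescued by mirin supports degradation. Because S1 also cuts gaps, confirm nascent-strand exposure by non-denaturing IdU staining. Evidence is limited to fibroblasts, so replicate in your line.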